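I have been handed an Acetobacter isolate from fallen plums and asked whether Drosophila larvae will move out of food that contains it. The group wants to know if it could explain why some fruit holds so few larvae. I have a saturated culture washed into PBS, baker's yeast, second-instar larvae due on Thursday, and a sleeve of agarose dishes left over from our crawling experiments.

Those dishes could give me a false negative. Larvae flee yeast containing Ecc15 on nutrient agar yet remain on agarose, apparently because stationary-phase cells need more than yeast paste to resume metabolism. My washed culture may have the same need. I don't know that this carries over to Acetobacter, so I will make substrate a variable.

I will run LB agar, apple-juice agar and agarose together, with Ecc15 as my positive control. For each organism, I'll work 100 µL of OD600 200 suspension into 0.5 g of yeast and let 100 µL patches sit on the plates for 30 minutes. Clean yeast, heat-killed isolate and density-matched harmless E. coli go on the nutrient plates too. Each dish gets at least 40 rinsed larvae, kept dark, with triplicates on three separate days.

I'll count departures through 2.5 hours and again later, since some avoidance is slow. Nutrients do not make every species repellent. If Ecc15 drives larvae out and my isolate doesn't, I will report that only for the media, dose and times tested.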